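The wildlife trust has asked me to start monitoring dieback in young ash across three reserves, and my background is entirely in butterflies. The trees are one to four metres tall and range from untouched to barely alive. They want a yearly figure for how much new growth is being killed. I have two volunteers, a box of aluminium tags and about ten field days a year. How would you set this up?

I'd measure the percentage of each summer's new shoots that are dead by the following June. Take about 40 trees per reserve, choosing the nearest at fixed intervals along transects, whatever their health. Number, map and photograph each.

In July, loosely tag five new shoots per tree: the leader and four ordinary side shoots facing different directions. Next June, score them as healthy, partly killed, dead or missing, scratching doubtful bark for green. Tag a fresh set each July. Allow four days per round, leaving two for setup and practising scoring together.

Average within trees, then by reserve. Also record crown dieback in quarters, tree deaths and browsing.

Where only basal sprouts survive, tag them but report them separately. Very vigorous ones (more than about 20 whole leaves, not leaflets) often escape damage in their first year, which can make your sickest trees look healthiest, so note each shoot's origin and leaf count.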